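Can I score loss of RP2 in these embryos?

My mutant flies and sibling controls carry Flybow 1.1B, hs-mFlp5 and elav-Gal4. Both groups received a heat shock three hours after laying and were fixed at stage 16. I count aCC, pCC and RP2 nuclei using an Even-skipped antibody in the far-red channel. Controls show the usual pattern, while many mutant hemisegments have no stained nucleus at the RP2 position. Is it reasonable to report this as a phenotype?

**Best answer:** Yes, score it normally and report a loss of Eve-positive RP2 neurons.

An absent RP2 would be misleading if you were looking for it within a heat-induced color clone. Flybow appears to switch in delaminated neuroblasts, frequently after their first division, which leaves first-born neurons outside the clone although they are present in the embryo. But your readout is an antibody against an endogenous protein. It detects Eve whether or not a cell has recombined, so you have no need for another cohort shocked at a different age.

Code the slides so that you are blind to genotype, and examine the same segments in stage-matched embryos. Search the full stack in case RP2 is displaced, and use neighboring Eve-positive cells to confirm that staining worked. For each embryo, divide the hemisegments lacking RP2 by the hemisegments scored, then compare genotypes with embryos as the replicates.

As with any marker, lost staining could reflect death, failure to form, altered fate or reduced expression. A second RP2 marker would help you narrow those down.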